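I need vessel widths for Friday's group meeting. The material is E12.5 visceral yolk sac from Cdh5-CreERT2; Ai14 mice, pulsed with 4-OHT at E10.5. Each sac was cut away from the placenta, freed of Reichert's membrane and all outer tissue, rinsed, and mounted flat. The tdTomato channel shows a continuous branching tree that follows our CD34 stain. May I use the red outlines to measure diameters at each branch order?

A hasty answer that discounted some of this signal as trophoblast would throw away real vessels. That concern belongs to tissue containing trophoblast, especially the labyrinth, where this pulse labels sinusoidal giant cells and MCT1-positive syncytium beside maternal blood. You have isolated visceral yolk sac, which consists of endoderm and mesodermal derivatives and has neither trophoblast nor maternal blood spaces. Your red outlines are suitable for the measurement.

Take confocal stacks without saturating the signal, since saturation makes walls look wider. Assign branch orders starting from the main vitelline vessels, using the same rule for every sac. For each segment, measure perpendicular to its long axis at three positions away from junctions, and average those values. Follow the continuous wall and ignore round labeled cells in the lumen, which are blood progeny.

Keep fixation and mounting consistent, because flattening changes apparent width. Finally, calculate a mean for each branch order in each sac, and plot one point per conceptus. Those values can go on Friday's slide as yolk sac vessel diameters.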